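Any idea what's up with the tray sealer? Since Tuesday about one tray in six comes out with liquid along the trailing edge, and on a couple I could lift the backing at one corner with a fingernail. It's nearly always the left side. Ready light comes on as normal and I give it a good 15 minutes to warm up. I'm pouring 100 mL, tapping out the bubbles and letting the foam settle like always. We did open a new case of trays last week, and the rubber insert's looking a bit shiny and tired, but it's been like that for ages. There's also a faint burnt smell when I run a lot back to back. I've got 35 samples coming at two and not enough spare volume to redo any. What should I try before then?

My best bet is the worn rubber insert, since a leak that stays on one side suggests uneven pressure. Next is residue on the heated roller, which would also explain the smell, and then the new trays.

Unplug the sealer, let it cool and clean the accessible parts as the manual describes, looking for baked-on medium or roller damage on the left. Wash and dry the insert, and swap it if you can borrow a spare.

Then seal some trays containing 100 mL of water, with dye if you have it, changing one thing at a time. If another insert cures it, retire yours. If only the new trays leak, use another lot. If the left side still fails, the roller or heater probably needs servicing. At one failure in six, a few good seals prove little, so aim for 15 to 20 with your final setup.

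At two, seat each tray fully, run small batches and check every seal before pouring the next. Add reagent only as you go. Stop if the smell is electrical or you see smoke.

Ring a nearby lab now about a backup sealer. Failing that, hold the samples as your method allows, or, for Colilert, use multiple tubes for a count or incubate in the bottle if presence/absence will do.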